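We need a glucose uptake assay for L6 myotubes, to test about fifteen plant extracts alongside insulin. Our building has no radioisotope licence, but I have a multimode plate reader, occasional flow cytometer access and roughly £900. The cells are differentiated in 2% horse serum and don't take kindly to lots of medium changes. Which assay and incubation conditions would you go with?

I'd use Promega's Glucose Uptake-Glo, a luminescent 2-deoxyglucose assay with no washes after uptake. Skip 2-NBDG, which can enter independently of glucose transporters, and flow cytometry, which suits myotubes poorly.

1. Differentiate for five to seven days in collagen-coated 96-well plates.
2. Starve for three to four hours in serum-free, low-glucose medium with 0.2% BSA.
3. Spike in extracts for the last hour at 10 and 50 µg/mL in triplicate, keeping DMSO at 0.1% throughout. Give positive controls 100 nM insulin for the last 30 minutes.
4. Rinse once gently with warm PBS, then add 50 µL of 1 mM 2-deoxyglucose for 15 minutes. Include vehicle and no-deoxyglucose controls.
5. Stop and neutralise as directed. Mix 20 µL lysate with 20 µL detection reagent in a white 384-well plate and read after an hour.

The small volumes stretch the kit, but get a quote covering about 350 reactions for three runs. Establish your insulin response first, expecting only 1.5 to 2-fold. Check hits for toxicity and against the deoxyglucose-6-phosphate standard, since polyphenols can inhibit the detection enzymes.

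If the kit is too dear, measure glucose depletion from low-glucose, phenol red-free medium over 24 hours with a glucose oxidase assay. It's cheap and gentle, though less sensitive, and needs cell-free extract controls.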